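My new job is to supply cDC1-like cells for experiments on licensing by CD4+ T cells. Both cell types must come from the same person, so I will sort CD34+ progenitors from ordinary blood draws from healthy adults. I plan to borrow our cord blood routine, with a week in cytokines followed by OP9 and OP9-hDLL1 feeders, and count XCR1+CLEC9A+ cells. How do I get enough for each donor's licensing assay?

That routine would stall, because non-mobilized adult progenitors fail to expand during the feeder-free week. I'll plate them directly on feeders. My bigger gain should come from replacing parental OP9 with human bone marrow mesenchymal stromal cells (MSCs), which gives roughly tenfold more live cells and a larger cDC1-like share, probably by supporting progenitor growth.

I'll mix MSCs (16 Gy) and OP9-hDLL1 (30 Gy) 3:1 and seed 3,000 cells per round-bottom 96-well plate well, in IMDM with 10% fetal calf serum and 50 μM β-mercaptoethanol. After 24 hours, I'll add 1,000 CD34+c-KIT+ progenitors with FLT3L at 100 ng/mL, SCF, TPO and GM-CSF at 5 ng/mL each, IL-7 at 1 ng/mL and M-CSF at 0.5 ng/mL. I'll renew half the medium and cytokines every six to seven days.

Labs get differing results, so I'll split three donors among this culture, our routine, and direct plating on OP9/OP9-hDLL1 with the same cocktail. After 14 days on feeders, I'll count live and XCR1+CLEC9A+ cells per progenitor. I'll switch to MSCs if they clearly win, and otherwise use the simplest adequate culture.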